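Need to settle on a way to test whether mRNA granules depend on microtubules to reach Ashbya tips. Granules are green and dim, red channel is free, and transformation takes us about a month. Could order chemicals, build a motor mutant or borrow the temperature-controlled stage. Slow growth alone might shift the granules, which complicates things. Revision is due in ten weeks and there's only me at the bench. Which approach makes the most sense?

Order the chemicals and do acute microtubule depolymerization with a washout. It gives you an answer within minutes of treatment, before slow growth has much chance to redistribute granules. A motor mutant would use half your time and have chronic growth and nuclear defects, while cooling slows transport and growth together.

I'd start with nocodazole at 15 µg/ml, freshly diluted, and order benomyl as a second drug, trying roughly 10 to 30 µg/ml.

- In weeks one and two, find a dose and time that clear microtubules, checking by anti-tubulin immunofluorescence at 10, 20 and 30 minutes. Without that, a negative result means little. Extend the nocodazole series to about 105 µg/ml (350 µM), using a 10 mg/ml DMSO stock and watching for crystals, since rapid clearing can take that much in Podospora. Requirements vary between species and labs, and Ashbya may need far less, so use the lowest dose that your staining shows is enough.
- In weeks three to six, image young mycelia before treatment, during it and after washout, alongside matched DMSO. Aim for about 20 hyphae per condition across three independent days.
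- Record extension for every hypha. Ashbya tips can keep growing without microtubules, so you may be able to compare treated and control hyphae at matching speeds.
- Include a low dose of latrunculin, titrated to match any slowing. If granules still arrive, slow growth isn't the explanation. If they don't, actin could be involved directly, so use mild cooling on the borrowed stage as a second comparison.

Score directed runs and arrivals at the tip as well as tip enrichment, because granules already anchored there may stay put after transport stops. Since they're dim, use short single-plane bursts, 2 × 2 binning and low-fluorescence medium, and take fresh hyphae for later time points so bleaching doesn't mimic loss.

Runs that stop with drug and resume after washout, at comparable growth rates, would make a convincing case. Unchanged arrival with microtubules gone is also an answer, pointing toward actin or cytoplasmic flow.

If you already have a red tubulin construct, transform it now as a bonus, but don't let the revision depend on it. I'd build the motor mutant only if a reviewer explicitly asked which motor is responsible.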